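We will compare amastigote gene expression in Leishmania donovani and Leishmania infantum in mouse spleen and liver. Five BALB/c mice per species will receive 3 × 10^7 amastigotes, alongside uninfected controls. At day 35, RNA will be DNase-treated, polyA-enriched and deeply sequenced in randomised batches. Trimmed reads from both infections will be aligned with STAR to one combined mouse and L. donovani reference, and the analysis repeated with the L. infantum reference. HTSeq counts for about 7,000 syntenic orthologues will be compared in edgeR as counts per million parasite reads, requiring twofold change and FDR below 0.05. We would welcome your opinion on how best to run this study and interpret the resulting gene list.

Counts per million do not correct for gene length, which deserves a thought when comparing species. Here, however, each gene is compared with its own orthologue, and within each analysis both species are counted over the same annotated interval. These parasites are very closely related, and length alone would need to differ about twofold to produce your threshold change. Typical differences are far smaller, so length correction is unnecessary. Repeating the alignment against each reference also addresses mapping bias.

The design is sound. Give edgeR raw parasite counts, filter weakly expressed genes and apply TMM normalisation. Compare species separately in spleen and liver, with the mouse as the replicate. Check parasite read totals per sample, since these determine power, and use uninfected controls to identify host reads that map to the parasite.

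Prioritise genes passing both thresholds in the same direction with both references. Interpret them as differences in relative transcript abundance between these two strains at day 35, which in Leishmania mainly reflect gene dosage and RNA stability.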